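A hasty reader, finding that deletion of the mouse gene Atf4 changes nothing, might call it dispensable. But in one engineered line, the DNA inserted to permit deletion already disrupts the gene. The controls lack the protein too, leaving nothing for deletion to remove.

Microscopists meet something similar with sensors that report pulling as longer-lived fluorescence. A version missing one anchor should feel no force, yet it can read higher than the working sensor, possibly because its shape changes. Subtracting it implies negative tension. In both fields, the reference has moved in the direction being tested.

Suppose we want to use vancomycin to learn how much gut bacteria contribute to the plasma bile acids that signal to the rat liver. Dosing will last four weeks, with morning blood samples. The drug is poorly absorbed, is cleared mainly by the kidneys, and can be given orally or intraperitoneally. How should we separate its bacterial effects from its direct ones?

The attractive answer, an injected control group, makes a drug-treated animal the zero point. Any share of the effect that such a reference carries disappears on subtraction. Like the engineered mouse and the unanchored sensor, the injected rat is inactive only by assumption, and relying on it could understate the bacterial contribution.

Injection does not reliably spare bacterial metabolites. Repeated intraperitoneal vancomycin lowers rat plasma secondary bile acids and hippuric acid, much as oral dosing does. Some drug probably reaches the intestine, perhaps in bile.

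Include untreated rats and a vehicle group for each route, and sample on days 7, 14 and 28. Measure faecal drug and bacterial composition in both drug arms. Hippuric acid falls with several antibiotics by either route, whereas rising taurine-conjugated primary bile acids point more selectively to gut exposure, though their absence excludes nothing. If the injected profile resembles the oral one, with secondary bile acids repeatedly low, report each against its vehicle and do not subtract.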